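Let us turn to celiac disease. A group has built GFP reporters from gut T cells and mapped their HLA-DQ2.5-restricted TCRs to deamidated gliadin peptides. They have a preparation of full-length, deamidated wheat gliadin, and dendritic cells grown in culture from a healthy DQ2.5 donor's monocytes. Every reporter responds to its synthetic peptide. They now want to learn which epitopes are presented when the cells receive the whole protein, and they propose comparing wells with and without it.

Compare each reporter on gliadin-loaded and unloaded dendritic cells from the same batch, just as they propose. Everything rests on that comparison, and it is sound as long as the unloaded cells lack the antigen.

When would they not lack it? Think of a self protein that the presenters manufacture. Its peptides may be on display before you add anything, so an autoreactive TCR lights up in both wells and appears to have failed. In that setting you would test the unloaded cells with an HLA blocker and its isotype, and turn to monocytes or PBMCs for a lower baseline. Gliadin, however, is a wheat protein. These cultured human cells have no copy of their own to present, so the group can proceed with dendritic cells alone.

Begin by dividing the dendritic cells into portions. Give gliadin at several concentrations during overnight LPS maturation, and mature one portion with only the solvent. Wash the cells, then culture 50,000 of them overnight with 50,000 reporters, in replicate wells.

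Include the deamidated cognate peptide as a positive control, reporters alone to detect tonic activity, and an irrelevant TCR to detect nonspecific effects of the preparation. To confirm HLA dependence, give some loaded wells anti-HLA-DQ or its isotype at 10 µg/mL.

The next day, measure the percentage of GFP-positive reporters and subtract the unloaded value from the loaded value. Fold over background is also a fair summary here. Let the spread of the replicates and the irrelevant TCR determine what counts as a response.

An increase that the antibody blocks tells you that the TCR recognizes an epitope presented from the added gliadin. If a reporter answers only to peptide, check that its background is low and that the same gliadin stimulates another reporter. When both hold, you may reasonably suggest that these cells generate its epitope poorly.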